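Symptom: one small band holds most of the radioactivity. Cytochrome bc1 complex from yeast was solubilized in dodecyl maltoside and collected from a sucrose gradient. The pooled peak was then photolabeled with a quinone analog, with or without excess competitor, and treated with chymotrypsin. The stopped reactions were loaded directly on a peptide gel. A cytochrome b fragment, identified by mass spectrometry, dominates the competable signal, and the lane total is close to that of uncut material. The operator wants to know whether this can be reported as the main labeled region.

Diagnosis: nothing here indicates a fault. A band can look falsely dominant when a complex is cut first and then sedimented in detergent, with only the peak kept for analysis. A heavily labeled domain may stay near the top of the tube while the remainder travels almost normally, which inflates the shares of the retained pieces.

In this preparation, the gradient came before both labeling and cleavage. Any piece released by chymotrypsin stayed in the reaction and went onto the gel, as the agreement with uncut material also suggests. There is no reason to search the other gradient fractions.

Action: quantify the lanes as usual. At equal loading, subtract each band's signal with competitor from its signal without competitor. Group overlapping precursors and products, then divide each group's signal by the total competable signal in the complex's fragments. Report the cytochrome b fragment as the main labeled region, treating any ends estimated from gel mobility as approximate. Weakly labeled regions may still line the same pocket, because crosslinking efficiency varies.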